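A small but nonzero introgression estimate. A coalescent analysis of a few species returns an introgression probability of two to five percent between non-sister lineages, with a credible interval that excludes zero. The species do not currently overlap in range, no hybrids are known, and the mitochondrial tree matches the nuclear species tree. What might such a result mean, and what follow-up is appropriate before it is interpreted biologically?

The result may reflect a little ancient gene flow, but the interval alone does not establish that. Under a continuous prior, the introgression probability is never exactly zero, so its interval can exclude zero even when nothing happened. The other observations say little against it, since ranges shift, ancient hybridization need not continue today, and at two to five percent the mitochondrion would usually follow the species tree anyway.

There are three main readings. The lineages or their ancestors may have exchanged genes. An extinct or unsampled lineage may have been the donor, which can make the model pick the wrong partners or direction. Or the parameter may be absorbing something else, such as paralogs, contamination, alignment errors, unequal substitution rates or ancestral population structure.

Start by confirming that independent chains agree, then calculate a Bayes factor against no introgression. The Savage-Dickey ratio gives this from existing output: divide the prior probability of a negligible value, say below 0.001, by its posterior probability. A ratio above 100 is strong support, provided it survives other reasonable cutoffs and priors.

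Next, inspect the loci that most favor introgression and rerun without any that are faulty. Nearly identical sequences shared between these separated species suggest contamination, while excess depth or heterozygosity suggests paralogy. A real ancient signal should be spread across the genome and recur in other individuals. D statistics offer a quick cross-check, although they are also sensitive to rate differences.

With one sequence per species, even strong support for so small a signal can depend on which species and other gene flow the model includes. Refit with about five species and with all available, each with and without any major events elsewhere. If verdicts conflict, call the event unresolved. Phased sequences and more individuals, especially of the recipient, may help.

If the signal survives, compare the reverse direction and a ghost donor, and simulate a few dozen datasets without gene flow but with realistic rate variation to see how often a similar estimate appears. Finally, ask whether the inferred date fits plausible past contact. If the donor models cannot be separated, report evidence consistent with limited ancient gene flow and leave the donor open.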